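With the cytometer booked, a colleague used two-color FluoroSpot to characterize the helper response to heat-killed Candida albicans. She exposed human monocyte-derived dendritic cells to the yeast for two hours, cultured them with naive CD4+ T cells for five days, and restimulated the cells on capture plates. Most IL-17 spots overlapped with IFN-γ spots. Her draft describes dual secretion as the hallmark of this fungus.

The overlap may be real, but two hours of priming cannot establish a hallmark. Dectin-1 needs many hours to generate active TGF-β, and T cells engaged earlier lean toward IFN-γ, whichever instrument reads them.

She should run three donor-matched conditions: her original schedule, 48 h of priming, and her original schedule with 20 ng/ml active TGF-β1 in the co-culture. For each, she should report total IL-17 spots and the share that are dual-colored. If both changes make single secretors dominant, her first result reflects T cells arriving ahead of TGF-β activation.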